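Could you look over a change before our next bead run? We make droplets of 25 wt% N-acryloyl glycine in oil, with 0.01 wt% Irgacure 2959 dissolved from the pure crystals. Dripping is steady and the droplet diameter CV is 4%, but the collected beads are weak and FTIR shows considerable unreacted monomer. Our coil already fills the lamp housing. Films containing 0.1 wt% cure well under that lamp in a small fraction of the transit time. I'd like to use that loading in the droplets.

Go ahead and raise the initiator to 0.1 wt%. Borrowing a film loading threatens uniformity when the initiator comes blended with surfactant, as water-dispersible TPO does, because the extra surfactant lowers interfacial tension and encourages jetting. You dissolve pure crystals, so that restriction does not apply. Make sure they dissolve fully, keep the monomer concentration and flows unchanged, and repeat the FTIR measurement. Measure about 100 beads as your routine size check. Once conversion is adequate, stop increasing the dose, since excess initiator can itself impair gelation.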